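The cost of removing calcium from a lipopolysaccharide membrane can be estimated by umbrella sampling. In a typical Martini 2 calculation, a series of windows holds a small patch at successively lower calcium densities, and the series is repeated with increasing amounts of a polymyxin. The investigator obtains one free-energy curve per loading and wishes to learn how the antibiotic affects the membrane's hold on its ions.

The telling detail is that Martini 2 LPS is losing calcium. Its headgroup region can then solidify, more readily with peptide, so apparently converged curves may rank the loadings backwards. Before comparing them, map time-averaged calcium, core and headgroup-water densities over equal intervals in every window, and measure phosphate root mean square fluctuations. Sharp spots, together with less motion than in unbiased, peptide-free membrane, identify frozen windows. Interpret only densities at which every loading stays mobile. Support comes from a single membrane composition, so verify the trend atomistically.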